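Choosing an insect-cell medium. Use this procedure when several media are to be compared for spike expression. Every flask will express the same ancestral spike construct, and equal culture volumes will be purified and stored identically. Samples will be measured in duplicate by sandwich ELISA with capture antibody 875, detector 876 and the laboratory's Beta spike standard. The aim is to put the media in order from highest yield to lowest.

1. Keep the Beta standard. This antibody pair reads ancestral spike about fourfold low against it, which matters for absolute yields or comparisons between variants. Here every sample is the same variant, handled alike, so a common factor leaves the order unchanged.
2. Run all samples on one plate, so that they share assay conditions.
3. Interpolate wells within the working range, where signal tracks concentration, then correct for dilution and average the duplicates.
4. Sort the results and choose the medium at the top, since only rank is needed.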